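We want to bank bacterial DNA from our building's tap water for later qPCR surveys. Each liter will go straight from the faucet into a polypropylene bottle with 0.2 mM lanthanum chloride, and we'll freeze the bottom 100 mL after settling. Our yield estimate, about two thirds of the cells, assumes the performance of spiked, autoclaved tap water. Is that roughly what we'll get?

Your estimate carries a number across a change in sample preparation. Recovery is a property of the method and the liquid together, so a value obtained after sterilization may say little about the untreated source.

With faucet water, you could bank only about a tenth of the cells or fewer, no better than freezing 100 mL directly. The rest would be gone for good, and later surveys could mistake uncollected organisms for absent ones.

Lanthanum's success in autoclaved tap water can vanish completely in non-autoclaved water. The explanation is probably limited alkalinity, though pH adjustment between 7 and 9 doesn't cure it. Add sodium bicarbonate to 20 mM (1.68 g per liter), let it dissolve, and then add your 0.2 mM lanthanum.

Expect much better capture, but no single yield: some species are collected almost completely, and others at only a fifth to a half. Before banking anything, spike fresh water with the organisms you intend to survey, measure both phases, and determine a separate recovery for each.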